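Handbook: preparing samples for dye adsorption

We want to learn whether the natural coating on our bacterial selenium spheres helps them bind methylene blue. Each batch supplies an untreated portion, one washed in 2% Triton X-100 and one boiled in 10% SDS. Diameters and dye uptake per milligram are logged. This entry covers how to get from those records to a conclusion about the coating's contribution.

1. Assay particle-bound lipid, protein and carbohydrate per dry milligram, because size cannot reveal how much lipid-rich coating remains.
2. Assess clumping separately by sizing and electron microscopy. Triton removes less coating than boiling SDS but can clump particles more, potentially hiding binding surface.
3. Check SDS portions equally. Even one strain's particles may keep their size or grow as coating leaves, for unknown reasons.
4. Attribute uptake differences to coating only after excluding clumping and residual detergent. Detergent effects vary between labs, so verify them against each untreated portion.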